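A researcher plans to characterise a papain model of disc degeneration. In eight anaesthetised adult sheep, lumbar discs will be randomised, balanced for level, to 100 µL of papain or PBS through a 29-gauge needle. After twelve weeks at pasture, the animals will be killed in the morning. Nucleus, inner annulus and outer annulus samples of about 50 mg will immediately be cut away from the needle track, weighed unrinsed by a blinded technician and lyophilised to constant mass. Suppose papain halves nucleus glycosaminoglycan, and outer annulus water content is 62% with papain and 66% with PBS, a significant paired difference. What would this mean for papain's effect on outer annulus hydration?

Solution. Start by expressing the result per unit of solid. At 66% water, the control annulus holds 66/34, or 1.94 g of water per gram of dry tissue. At 62%, the treated annulus holds 1.63 g, about 16% less. The question is whether anything other than a change in the living disc could produce that gap.

Evaporation is a candidate because the pieces are small. A 50 mg control sample contains 17 mg of solid and would have to fall to about 44.7 mg to read 62%. Treated samples would therefore need to lose an extra tenth of their mass, which is implausible with immediate sampling and blinded weighing. Unequal swelling is excluded because nothing is rinsed, and drying to constant mass leaves little room for unequal residual water.

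Next consider whether the same tissue is being compared. Degeneration blurs the boundaries between regions, so a treated outer sample might include some inner annulus. However, inner annulus is normally wetter, so this would tend to shrink the difference. Needle scar is avoided, and both groups were punctured alike. Recent loading also shifts disc water, but paired discs share one animal's activity and time of death, with spinal level balanced.

Finally, papain placed in the nucleus might never reach the outer annulus. It does not need to. Halving nucleus glycosaminoglycan lowers swelling pressure and transfers compression to the annulus, which can then lose water or remodel over twelve weeks. Added collagen could contribute to the lower percentage, but that would still be tissue holding less water per gram of matrix, which is what hydration means here.

The result therefore means that papain treatment reduced outer annulus hydration by about four percentage points relative to PBS at twelve weeks. This can be stated with good confidence as a feature of the model, whether it arose through direct digestion or as a consequence of nucleus degeneration.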